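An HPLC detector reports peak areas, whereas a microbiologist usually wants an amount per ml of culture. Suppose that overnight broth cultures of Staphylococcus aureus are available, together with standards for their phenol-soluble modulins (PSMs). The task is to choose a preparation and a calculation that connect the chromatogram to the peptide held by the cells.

Follow the peptide from flask to detector. The injected mass is m = C × V × r × f × g, where C is the amount per ml in the sampled pool, V is culture volume, r is recovery, f is the fraction carried forward, and g is the fraction injected.

First define the pool. Pellet V = 5 ml and assay the medium separately, since the surface accounts for only about a tenth to a fifth of recovered PSM.

Next protect r, the term that pipetting records cannot supply. Lysis appears to enlarge the accessible pool, yet lysostaphin followed by CHAPS delivers less PSM than CHAPS on unbroken cells. Any gain is outweighed by lost recovery, conceivably because liberated proteins or lipids take peptide into the sediment. A cleared lysate consequently cannot supply a total, or an intracellular amount by subtraction. Instead, vortex intact cells in 300 µl of 6 M guanidine hydrochloride, or 2% CHAPS, for 10 minutes, and clear at about 20,000g for 5 minutes.

The transfers fix f and g. Dry the wash, extract with 1 ml of 40% acetonitrile, centrifuge, and dry 800 µl, making f = 0.8. Redissolve in 300 µl of water, clarify, and inject 100 µl, making g = 1/3.

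Finding m requires resolved peaks. Run a polymeric reversed-phase column with 0.1% trifluoroacetic acid at 1 ml/min. About 32 minutes at 50% acetonitrile separates PSMα1 from δ-toxin, and an 18-minute ramp to 90% follows. Calibrate each 215 nm peak with its N-formylated standard.

Rearranging gives C × r = m / 1.33 ml, the extractable surface PSM concentration.

Finally, test the assumptions. On SDS-PAGE, the wash should have fewer bands than an equivalent lysate. The lysis penalty rests on limited evidence, so establish its size using two halves of a pellet. The procedure has not been validated for amyloid fibers in biofilms.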